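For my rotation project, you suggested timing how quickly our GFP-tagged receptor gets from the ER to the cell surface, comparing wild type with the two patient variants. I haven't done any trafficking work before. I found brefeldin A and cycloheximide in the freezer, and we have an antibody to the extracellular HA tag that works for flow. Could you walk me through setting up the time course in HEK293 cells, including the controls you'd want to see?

I'd accumulate new receptor in the ER with brefeldin A (BFA), wash it out into cycloheximide, and follow surface HA by flow. BFA won't clear receptor already at the surface, so add it before much is expressed. Pilot this with wild type first.

1. Seed poly-lysine-coated 12-well plates, since HEK293 cells lift during washes. Use one plate per time point, and transfect at 70% confluence with about 250 ng of receptor plasmid per well.
2. About 5 to 6 hours later, add BFA at 1 µg/mL for 12 to 14 hours. Reduce the dose or duration if cells look sick.
3. Wash three times with warm medium, then add medium with 50 µg/mL cycloheximide to stop further synthesis.
4. Move plates onto ice at 0, 30, 60, 90, 120, 180 and 240 minutes. Lift cells with cold PBS/EDTA, because trypsin can cleave the receptor.
5. Stain unpermeabilized cells with anti-HA for 30 to 45 minutes on ice, using a far-red fluorophore and a viability dye. Collect 10,000 live, GFP-positive singlets.

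I'd want untransfected cells for background, single-color controls, no BFA for each construct's steady-state surface level, and BFA left on throughout to show that the block holds. Include one release without cycloheximide to check that it isn't impairing recovery.

Use the same moderate GFP gate for all constructs, because heavy overexpression can itself cause ER retention. Plot background-subtracted median HA divided by GFP, and compare the initial slope, half-time and plateau across three independent experiments. A later rise to the same plateau suggests slower transport, while a lower plateau suggests retention, degradation or faster internalization. An Endo H blot helps identify ER retention if your receptor is N-glycosylated.

These times include Golgi reassembly after BFA, so treat them as relative. Transport may not restart promptly after an overnight block, so check in your pilot that surface HA has risen above the continuous BFA control by about two hours. If it hasn't, try extra washes or a shorter block before comparing variants. If the differences are subtle or the block is too toxic, switch to RUSH, which needs cloning but releases cargo with biotin through an intact Golgi.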